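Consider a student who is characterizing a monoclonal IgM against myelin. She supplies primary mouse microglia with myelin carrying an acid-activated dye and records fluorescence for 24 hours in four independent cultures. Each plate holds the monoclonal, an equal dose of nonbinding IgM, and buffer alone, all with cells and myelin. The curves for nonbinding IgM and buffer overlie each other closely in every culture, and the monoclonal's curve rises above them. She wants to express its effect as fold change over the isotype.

Her calculation is appropriate. Fold change over isotype exaggerates stimulation when the control IgM lowers uptake below vehicle, because the denominator shrinks. Here the control tracks buffer throughout, so either denominator gives essentially the same answer. She should subtract background, divide the monoclonal's area under the curve by the isotype's within each culture, and obtain a confidence interval from the four log ratios. A back-transformed interval clearly above 1 supports a specific increase. No correction is needed, and the ratios to buffer can simply be reported alongside.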